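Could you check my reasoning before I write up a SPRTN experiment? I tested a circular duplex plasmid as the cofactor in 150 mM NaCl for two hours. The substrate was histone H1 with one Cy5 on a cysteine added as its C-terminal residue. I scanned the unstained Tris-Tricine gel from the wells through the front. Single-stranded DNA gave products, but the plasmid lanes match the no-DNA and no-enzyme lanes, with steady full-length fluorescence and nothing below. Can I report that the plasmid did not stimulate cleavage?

Yes, you can. An unchanged H1 band is misleading when it is detected with an antibody or with an internal or N-terminal dye, because SPRTN can remove about 2 kDa from the C-terminus and leave a labeled remainder that looks whole. Your Cy5 is on the C-terminal residue itself. Even that short cut would have dimmed the band and released a fluorescent peptide into the region you scanned. You saw neither, and the single-stranded reaction shows that the enzyme was working.

Go ahead with the ordinary analysis. Subtract background, divide each full-length intensity by its time-zero value, and plot the plasmid series alongside the controls, showing the variation between independent repeats. There is no reason to fit a decay to a flat trace. Include the uncropped scan in the figure.

State that this circular duplex produced no detectable H1 cleavage over two hours at 150 mM NaCl, and give the protein and DNA concentrations. Keep the claim to those conditions, since short linear duplexes can activate SPRTN and other salt concentrations may behave differently.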